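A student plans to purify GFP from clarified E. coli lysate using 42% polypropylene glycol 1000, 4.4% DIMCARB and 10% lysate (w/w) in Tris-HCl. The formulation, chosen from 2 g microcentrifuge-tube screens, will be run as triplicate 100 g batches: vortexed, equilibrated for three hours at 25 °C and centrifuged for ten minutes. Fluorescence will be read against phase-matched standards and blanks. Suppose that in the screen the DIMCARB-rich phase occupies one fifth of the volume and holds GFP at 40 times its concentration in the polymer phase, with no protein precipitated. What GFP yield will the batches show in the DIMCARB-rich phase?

The batches should give about 91% of the GFP in the DIMCARB-rich phase.

Yield depends on both concentration and volume. The polymer phase is four times larger, but its GFP concentration is 40 times lower, so the fraction in the DIMCARB-rich phase is (40 × 0.2)/(40 × 0.2 + 0.8) = 8/8.8, or 0.91. None is lost as precipitate.

Moving from 2 g to 100 g should not change this, because the partition coefficient and phase ratio are equilibrium properties set by composition and temperature. A larger batch can settle more slowly, but vortexing, three hours of equilibration and centrifugation should be ample to reach the same split.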